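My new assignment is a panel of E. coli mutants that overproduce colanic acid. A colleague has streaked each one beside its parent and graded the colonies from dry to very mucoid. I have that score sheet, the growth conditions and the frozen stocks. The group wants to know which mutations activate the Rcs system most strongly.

A colony's wetness depends on where its polymer ends up as well as how much is made. Released colanic acid goes with spreading slime, while a strain that holds its capsule can look unremarkable despite much stronger activation. My score sheet therefore supports no ranking in either direction.

I need transcripts. I will grow broth cultures in the plates' medium and temperature, sampling exponential and stationary phases because the order may change. RT-qPCR of *wza* and *rprA*, normalized to 16S rRNA and then the parent, will give me two readouts of Rcs activity.

The harvest could mislead me too, since encapsulated cells may stay suspended. I will first spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by the starting value. Wherever that ratio is well above the parent's, my extraction must include the suspended cells.

The link between shedding and appearance rests on few strains. I can check it in mine by comparing fucose in cell-free liquid with fucose in whole culture.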